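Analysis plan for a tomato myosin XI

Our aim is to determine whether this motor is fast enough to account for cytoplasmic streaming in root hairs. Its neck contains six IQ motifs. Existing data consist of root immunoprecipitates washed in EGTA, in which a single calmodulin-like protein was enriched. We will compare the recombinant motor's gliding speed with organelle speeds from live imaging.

Before that comparison, we will establish whether conventional calmodulin is required. Washed precipitates favor tight binders and may lack calmodulin even when it fills most sites on the active, calcium-free motor.

Enrichment over an IQ deletion will be scored separately in 1 mM calcium and 1 mM EGTA. Irrespective of enrichment, gliding in EGTA will be measured with 0–10 µM calmodulin, graded calmodulin-like protein, and mixtures. Should calmodulin raise speed while surplus calmodulin-like protein depresses it, the primary estimate will use saturating calmodulin, with the calmodulin-like protein provided solely by coexpression.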